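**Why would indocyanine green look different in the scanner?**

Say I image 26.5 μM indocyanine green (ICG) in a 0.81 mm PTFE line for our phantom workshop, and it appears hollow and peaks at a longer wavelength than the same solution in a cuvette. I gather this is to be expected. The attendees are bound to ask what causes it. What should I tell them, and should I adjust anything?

**Best answer**

Tell them that the effect is real and its cause is unsettled. In that tubing, ICG images as a ring, its spectrum moves about 20 nm to the red, and its two bands approach each other in height.

The ring is probably dye adsorbed on the PTFE. The spectral changes resemble what ICG does when it aggregates, so aggregation at the wall could account for them. However, the dye's own response to intense laser pulses could be the explanation instead.

What you can demonstrate is that the scanner's calibration isn't responsible. Run copper sulfate and nickel sulfate in identical lines beside the ICG, all at a peak optical density of 1 per centimeter, and point out their more solid cross-sections. Subtract the background, divide each mean spectrum by copper's, and multiply by copper's cuvette spectrum. Nickel recovers its own cuvette shape, while ICG does not. This locates the change in the sample without identifying a mechanism.

With that result on screen, leave the instrument as it is and tell the attendees to reject that curve as a free-ICG reference.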